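Can losing two genes be less harmful than losing one? In bacteria it can. Delete either a sensor kinase or the regulator it controls, and swarming may falter, yet delete both and the cells swarm normally. Possibly the surviving partner sends inappropriate signals. A single deletion, you see, creates both an absence and an orphan, and we tend to blame the absence.

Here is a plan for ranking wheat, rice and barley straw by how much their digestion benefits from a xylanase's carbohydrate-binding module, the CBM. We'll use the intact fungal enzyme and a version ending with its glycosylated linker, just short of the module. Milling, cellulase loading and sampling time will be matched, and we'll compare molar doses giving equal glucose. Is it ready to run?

Once more, half of a working unit stays behind, free to cause trouble. The CBM is our deleted gene and the linker our orphan, although the chemistry is quite different. Any linker handicap will be booked as CBM benefit. Should that handicap vary among straws, even the ranking could be wrong.

And a leftover glycosylated linker can make a xylanase worse on straw than its bare catalytic domain. The evidence from different labs conflicts, so find out before ranking anything. Make the bare domain in the same host, keeping a few residues past its final helix to avoid sacrificing stability. Work well below the lowest melting temperature, and titrate all three proteins over a hundredfold range on every straw. Compare the two truncations to expose any linker penalty, then rank the straws by bare-domain dose over full-length dose.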